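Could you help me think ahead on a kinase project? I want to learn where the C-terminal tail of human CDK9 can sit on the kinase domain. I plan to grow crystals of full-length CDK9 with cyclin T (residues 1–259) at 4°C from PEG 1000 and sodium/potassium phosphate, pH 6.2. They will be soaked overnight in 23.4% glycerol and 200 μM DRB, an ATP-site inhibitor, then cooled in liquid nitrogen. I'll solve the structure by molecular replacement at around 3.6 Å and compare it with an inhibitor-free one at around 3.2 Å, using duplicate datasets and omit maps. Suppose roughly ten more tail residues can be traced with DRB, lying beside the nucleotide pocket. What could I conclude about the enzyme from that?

The tail would be seen with an inhibitor bound and inside a lattice, so it is natural to wonder whether the position is forced. For that to undermine your answer, DRB or a neighbouring molecule would have to create a docking site that the kinase does not otherwise offer. That is unlikely here. DRB is a small, reversible nucleoside analogue occupying the pocket that normally holds ATP, and such ligands generally favour conformations already accessible to the protein. You are also soaking it into existing crystals, so, provided the crystal form is retained, both structures have essentially the same neighbours. Packing alone would not explain why the tail appears in only one, and the usual inspection of symmetry mates will show what it rests against. Above all, you are asking where the tail can sit, which does not require this to be its dominant position in solution.

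The resolution difference works in your favour. Poorer data normally make a flexible segment harder to trace, so extra density at 3.6 Å that is absent at 3.2 Å, and returns in omit maps from both datasets, is good evidence of ordering.

You could conclude that CDK9's tail is flexible but can fold back onto the kinase domain beside the nucleotide pocket, and that this position is stabilised in the DRB-bound state. At this resolution you can describe the backbone path of those ten or so residues and the surface they cover, with side-chain contacts and exact register remaining tentative.

That location suggests that the tail helps close over the occupied ATP site and could influence nucleotide binding or release. You can reasonably propose this as a model for the catalytic cycle, and the structure would tell you which residues to mutate or delete to explore it.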